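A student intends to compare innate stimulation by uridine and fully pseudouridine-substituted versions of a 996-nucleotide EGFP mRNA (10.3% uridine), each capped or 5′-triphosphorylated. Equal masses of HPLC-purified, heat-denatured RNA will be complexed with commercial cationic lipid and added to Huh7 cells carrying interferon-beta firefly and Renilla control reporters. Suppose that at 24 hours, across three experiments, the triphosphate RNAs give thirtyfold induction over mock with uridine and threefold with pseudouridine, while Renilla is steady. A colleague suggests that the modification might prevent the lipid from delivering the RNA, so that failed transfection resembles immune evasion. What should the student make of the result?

Your colleague's idea depends on what the lipid actually grips, which is mainly the phosphate backbone. Pseudouridine leaves that charge and the RNA's mass unchanged, and here it replaces only about one base in ten. It can stabilise local structure, but delivery would need to fall roughly tenfold to explain your result, assuming a proportional response. That is implausible for such similar molecules, and pseudouridine mRNAs are routinely delivered well with cationic lipids. Steady Renilla argues against toxicity or translational shutdown, although it does not measure RNA uptake.

The preparation steps offer little alternative explanation. HPLC reduces the double-stranded by-products that might differ between transcripts, while brief heating preserves both pseudouridine and the triphosphate. Either step would have to treat the two RNAs very differently to produce this gap, and both receive the same handling.

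The student should conclude that pseudouridine strongly reduces interferon-beta reporter activation by this triphosphate RNA, from thirtyfold to threefold, consistent with weaker RIG-I stimulation and a small residual response. Failed transfection is an unlikely explanation. EGFP fluorescence from the capped pair offers a convenient confirmation that the modified RNA enters cells, though brightness also depends on translation.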